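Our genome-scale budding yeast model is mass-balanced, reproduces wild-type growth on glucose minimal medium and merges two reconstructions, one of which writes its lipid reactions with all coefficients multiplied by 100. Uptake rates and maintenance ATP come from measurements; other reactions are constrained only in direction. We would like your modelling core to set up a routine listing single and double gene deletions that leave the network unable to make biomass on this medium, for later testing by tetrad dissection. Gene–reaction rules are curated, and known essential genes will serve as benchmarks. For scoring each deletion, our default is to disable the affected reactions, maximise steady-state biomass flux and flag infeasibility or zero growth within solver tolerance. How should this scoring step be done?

For this score to work, a deletion that blocks biomass production has to give zero or infeasibility, and one that doesn't has to give a recognisably positive flux. The factor of 100 catches my eye first, so let's see what it does. Multiplying every coefficient in a reaction by 100 means that one hundredth of the flux performs the same conversion. That would matter if the reaction had a finite capacity, or if we were minimising total flux or distance from the wild type. But these reactions are constrained only in direction, and we're maximising biomass, so the attainable growth is mathematically identical.

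What about assuming that a mutant grows optimally? It may not, but you're asking whether it can make biomass at all, and the maximum answers exactly that. Infeasibility makes sense too, since a mutant unable to meet the measured maintenance demand has no permissible steady state. Merging could have left spurious bypasses, though mass balance excludes making matter from nothing, and the curated rules and essential-gene benchmarks address duplicate routes. Any that remain would be faults in the network that another score wouldn't repair.

That leaves the assumption that the solver's zero is the network's zero. Solvers allow small violations of balances and bounds, and some biomass ingredients are needed in tiny amounts. Suppose a minor lipid is required at 0.0001 mmol per gram. At a growth rate of 0.3 per hour, its demand is 3 × 10⁻⁵, which a hundredfold reaction supplies with a flux of just 3 × 10⁻⁷. Common feasibility tolerances are 10⁻⁶ to 10⁻⁷, so a disabled or wrong-way reaction could, in principle, supply it while counting as zero. I don't know that your coefficients are that small, but the result would be a lethal pair scored as healthy and never dissected. Single-gene benchmarks wouldn't necessarily expose that. Dividing out the factor and using a tolerance of 10⁻⁹ would put this demand more than four orders of magnitude above the permitted error, without changing the biology.

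So I'd keep your scoring rule, with two small numerical precautions: divide those lipid reactions by 100 once at set-up, and set the feasibility tolerance to 10⁻⁹. Then disable, maximise and flag as you proposed.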